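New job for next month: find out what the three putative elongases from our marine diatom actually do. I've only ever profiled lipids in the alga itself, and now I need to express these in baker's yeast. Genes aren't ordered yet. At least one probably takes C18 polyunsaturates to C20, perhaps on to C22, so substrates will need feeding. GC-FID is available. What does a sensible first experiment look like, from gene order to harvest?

I'd express each gene separately from pYES2 in INVSc1, beside identically fed empty vector controls.

- Check that the gene models are complete, then order them yeast codon-optimised and ready cloned.
- Transform using lithium acetate and grow three colonies each in minus-uracil medium with 2% raffinose.
- At OD600 0.3, give 10 mL cultures 2% galactose, 1% Tergitol NP-40 and 250 µM substrate. Avoid Tween, which contributes fatty acids.
- Feed 18:3n-6, 18:4n-3, 20:4n-6 and 20:5n-3 separately, including unfed cultures. Try 18:2n-6 and 18:3n-3 if those fail.
- Harvest after 48 hours at 20 to 25°C, washing with 1% Tergitol, then water, before making methyl esters.

Calculate conversion as product divided by product plus remaining substrate. Order C20 and C22 product standards now, because FID identification depends on retention time.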